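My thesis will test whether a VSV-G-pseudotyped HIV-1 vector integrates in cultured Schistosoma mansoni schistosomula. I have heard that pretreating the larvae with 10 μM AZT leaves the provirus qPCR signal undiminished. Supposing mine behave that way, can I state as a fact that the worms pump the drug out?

No, the cause is unknown. Start from what PCR counts:

Signal = carried-in DNA + newly made DNA.

Predicting a fall assumes that active AZT reaches reverse transcriptase before the measured DNA forms. Export could break that assumption, but so could exclusion, failed activation or synthesis inside particles. An unchanged sum identifies none of these, and sequencing shows that drug-free larvae do acquire integrations.

You therefore need drug-independent evidence: signal lost when vector is heated (65°C, two hours), plus sequenced junctions joining the vector's terminal CA directly to host DNA. Report those, and call export one possibility.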